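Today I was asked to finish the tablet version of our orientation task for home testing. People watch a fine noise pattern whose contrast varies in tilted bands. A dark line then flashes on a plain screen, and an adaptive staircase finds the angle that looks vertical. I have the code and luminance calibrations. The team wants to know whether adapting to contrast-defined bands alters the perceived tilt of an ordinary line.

I'll put the test line on fresh noise with the adaptor's statistics, mean luminance and aperture, leaving out the bands. Aftereffects depend partly on shared backgrounds, so switching to a plain screen could bury transfer and falsely suggest separate mechanisms. Equally bright gray stays as my mismatched comparison. For each background, I'll subtract the unadapted staircase estimate from the adapted one, counterbalancing blocks and comparing shifts within each person. Support for this is still thin, so that comparison must tell me how much matching matters with our noise.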